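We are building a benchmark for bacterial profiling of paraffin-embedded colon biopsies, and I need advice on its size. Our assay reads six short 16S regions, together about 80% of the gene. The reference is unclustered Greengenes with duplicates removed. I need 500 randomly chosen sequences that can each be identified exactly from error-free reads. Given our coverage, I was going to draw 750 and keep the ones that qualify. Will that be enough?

Draw about 1,550 unless you can count the identifiable entries first. With a design like yours, only around 40% are unique, so 750 draws would supply roughly 300. Six regions about double the uniqueness of V4, but most entries still have a near-identical neighbour whose differences fall outside your reads.

For a 99% chance of obtaining K unique entries, choose the smallest N satisfying

Np − 2.33√(Np(1−p)) ≥ K.

With K = 500, p = 0.39 requires about 1,390 draws, while a cautious 0.35 requires about 1,550. The formula covers sampling luck only. The starting rate rests on a single panel and database, and your primers may do worse.

It is better to calculate p yourself. Settle how ambiguous bases are treated, then amplify the whole database in silico, permitting about two mismatches per primer. Keep the sequenced bases without primers, and group entries matching in every region, with non-amplification as a separate state. The fraction that amplify and stand alone is p.

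After drawing, judge uniqueness against the whole database and compare your yield with Np.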